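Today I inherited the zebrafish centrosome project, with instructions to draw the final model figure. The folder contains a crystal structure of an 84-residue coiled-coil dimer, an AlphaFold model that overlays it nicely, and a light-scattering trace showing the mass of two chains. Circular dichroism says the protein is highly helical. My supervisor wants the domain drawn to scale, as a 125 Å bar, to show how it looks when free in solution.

Nothing here measures that bar in solution. Two hairpins would weigh the same, and crystal and prediction can share a wrong packing because the alternatives are close in energy. Before drawing, I need size-exclusion-coupled small-angle X-ray scattering. I will read length from the distance distribution's endpoint and fit ln[qI(q)] = constant − q²Rc²/2, keeping qRc below about 1.3, for the cross-sectional radius Rc. Around 125 Å and 8–9 Å would support the bar. Half the length and roughly 10–14 Å would suggest a folded-back, four-helix dimer.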